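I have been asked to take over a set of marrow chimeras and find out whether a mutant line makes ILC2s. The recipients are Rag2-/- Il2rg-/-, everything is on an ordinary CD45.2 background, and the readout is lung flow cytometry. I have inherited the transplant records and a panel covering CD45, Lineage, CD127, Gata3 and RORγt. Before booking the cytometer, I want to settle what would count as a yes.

What would I see if the mutant made no ILC2s at all? I might still see events in this gate. These recipients can keep some immature Lineage- CD127+ lung cells, including Gata3-high ones, and my CD45 stain cannot separate them from the graft. A complete block could pass for a partial defect, with convincing agreement between mice.

The host cells lack ST2 and CD25, so my most useful change is to demand both after gating Lineage- CD127+ Gata3-high RORγt- cells. I also need untransplanted hosts, conditioned and stained like the others. The evidence for the leftover population is only descriptive, and some labs do not find it, so I have to look in our animals.

I will trust the final gate if it is nearly blank without a transplant and well filled after wild-type marrow. Donor B or T cells will tell me the graft took. A yes then means ST2+ CD25+ numbers and frequencies well above background. If I find only Gata3-high cells without those markers, my answer stays open until I genotype sorted cells.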